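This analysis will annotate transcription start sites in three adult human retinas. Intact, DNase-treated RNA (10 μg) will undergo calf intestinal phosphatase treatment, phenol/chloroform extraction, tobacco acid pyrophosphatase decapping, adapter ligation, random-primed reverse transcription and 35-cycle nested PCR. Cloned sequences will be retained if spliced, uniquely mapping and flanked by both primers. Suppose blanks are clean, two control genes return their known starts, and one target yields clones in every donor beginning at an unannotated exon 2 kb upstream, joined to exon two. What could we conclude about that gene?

This form of 5′ RACE was designed for intact eukaryotic messenger RNA. It relies on true starts carrying a cap, while broken ends carry a removable phosphate or a hydroxyl. Phosphatase makes broken ends unligatable, and decapping then exposes a ligatable phosphate only on previously capped molecules. Retinal messenger RNA has ordinary caps. Donor tissue can suffer post-mortem degradation, but this RNA is intact, so the method's requirements are met.

The main concern is whether ligation, PCR or cloning could manufacture the new end. A fragment escaping phosphatase could accept the adapter, but breaking the annotated transcript would only shorten it and could not add an exon from 2 kb upstream. Prematurely stopped reverse transcripts lack the adapter, and genomic DNA lacks the splice junction. A PCR chimera would be very unlikely to recreate the same junction in three donors, while clean blanks argue against shared contamination. Breakage of a still longer transcript is conceivable, but would tend to give widely scattered ends, and the correct control starts indicate that cap selection worked.

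A second consideration is that nested PCR can recover rare transcripts and favours short products. This can distort clone proportions considerably, so it limits claims about abundance, but it does not undermine the existence of a reproducibly recovered, spliced RNA.

The supported conclusion is that adult human retina expresses a capped transcript of this gene with a previously unannotated first exon, about 2 kb upstream and spliced directly to exon two, most likely from an alternative promoter. The adapter junctions mark its start site or cluster of starts, and it can reasonably be annotated. The result does not show that this is the dominant or a retina-specific isoform, or that the annotated start is unused. Any effect on the protein depends on where the usual start codon lies and whether the new exon supplies another in frame.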